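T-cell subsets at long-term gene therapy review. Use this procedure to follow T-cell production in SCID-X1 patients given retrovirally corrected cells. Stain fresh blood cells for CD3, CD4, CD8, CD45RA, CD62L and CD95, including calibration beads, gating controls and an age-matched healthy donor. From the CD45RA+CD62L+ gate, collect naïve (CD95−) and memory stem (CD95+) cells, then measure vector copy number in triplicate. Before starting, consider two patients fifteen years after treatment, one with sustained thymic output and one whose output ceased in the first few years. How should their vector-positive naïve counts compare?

Your readout combines a surface phenotype, a bead-based count and the presence of vector. None directly records when a cell left the thymus. Because T-cell development requires the corrected gene, nearly all patient-derived T cells should carry vector in both people, so the informative quantity is the absolute naïve count.

One concern is that long-lived memory cells could pass as naïve. Memory stem cells are indeed CD45RA+CD62L+, but your CD95 stain separates them, while CD62L excludes most CD45RA-positive effectors. To erase the difference between patients, a large share of these cells would have to be misgated. With fresh blood and your gating controls, a small spillover is much more likely, and it matters only when interpreting a tiny residual population.

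The other concern is that true naïve cells survive for years and can divide without losing their phenotype. Stopping output therefore need not give you zero. As a rough illustration, a half-life of four to five years leaves 10–20% after twelve years. Peripheral division would raise that, while the child's growth and conversion to memory, which lymphopenia encourages, would lower the count per microlitre. Fully matching a pool that has been replenished throughout childhood is unlikely.

You should expect the patient with sustained output to have clearly more vector-positive naïve cells, probably by severalfold or more and perhaps approaching the healthy donor's naïve count. The other should have a small residual population, with any remaining CD45RA+CD62L+ cells skewed towards CD95-positive memory stem cells. Vector copies per cell may be similar in both, and both may retain marked memory cells. If you find a low or intermediate naïve count, use T-cell receptor excision circles and the trend across visits before attributing it to continuing production.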